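How much does a good start promise? I've been reading that malaria cysts in a mosquito's gut are taken to mean it will become infectious. In the heat, many such infections never reach the salivary glands, so gut counts exaggerate the danger.

Likewise, complexes of polymer and silencing RNA can keep their normal size and charge after a surfactant coating, yet fail to enter cells, possibly because they disintegrate in culture medium. Both measurements precede the deciding hurdle.

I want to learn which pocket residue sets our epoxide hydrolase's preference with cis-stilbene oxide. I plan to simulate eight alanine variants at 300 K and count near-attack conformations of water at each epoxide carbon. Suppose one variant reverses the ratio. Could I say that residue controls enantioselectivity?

My counts also precede the hurdle. Poised water corresponds to the gut cyst or the well-sized particle, and bond formation to the outcome. Each carbon bears a phenyl ring, whose clashes and orbital alignment probably tell only in the transition state. Unlike cyst counts, my ratio can err either way, so I could credit an irrelevant residue and overlook the real one.

I could conclude nothing, since with this substrate even converged counts pick the major enantiomer about as well as chance. I'll cut DFT clusters of 300–350 atoms and compare both transition-state energies for each variant, after requiring the model to reproduce the parent and known variants of both preferences.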